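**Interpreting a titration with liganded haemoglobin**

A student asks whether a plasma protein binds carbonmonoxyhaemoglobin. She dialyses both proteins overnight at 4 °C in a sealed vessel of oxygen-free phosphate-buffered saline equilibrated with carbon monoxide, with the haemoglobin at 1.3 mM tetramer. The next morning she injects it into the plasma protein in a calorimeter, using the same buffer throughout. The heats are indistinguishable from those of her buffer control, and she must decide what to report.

The haem here carries carbon monoxide, and the buffer contains no oxygen. Overnight dialysis without reductant can cause false negatives with millimolar oxyhaemoglobin, probably because bound oxygen gives rise to damaging superoxide and peroxide. That route is closed in this sample, so repeating the dialysis with reductant is unnecessary. The student should subtract her haemoglobin-into-dialysate control and report no detectable binding under these conditions. As with any calorimetric negative, a second temperature tests for near-zero enthalpy, and a pull-down or NMR tests for association that yields too little heat.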